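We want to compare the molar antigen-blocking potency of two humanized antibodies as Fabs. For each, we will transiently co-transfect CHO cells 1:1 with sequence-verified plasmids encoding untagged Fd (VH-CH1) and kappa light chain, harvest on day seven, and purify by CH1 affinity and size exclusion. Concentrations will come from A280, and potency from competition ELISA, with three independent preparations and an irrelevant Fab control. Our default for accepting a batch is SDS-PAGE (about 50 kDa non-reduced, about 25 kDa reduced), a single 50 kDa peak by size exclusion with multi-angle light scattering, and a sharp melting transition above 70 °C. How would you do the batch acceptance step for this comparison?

A molar potency comparison requires that the protein counted by A280 be Fd–light chain heterodimer to a similar extent for both antibodies. The acceptance step must therefore exclude other species that could survive purification.

Aggregates and free single chains are removed by size exclusion. Light-chain dimers, the familiar contaminant, are Fab-sized but lack CH1, so they should pass through the affinity column.

An Fd homodimer, however, would bind that column and elute from size exclusion with the Fab. Unpaired CH1 is normally retained in the endoplasmic reticulum, which makes this species less likely, but retention can be incomplete and escape can depend on the VH sequence. A seven-day culture also releases protein from dying cells, and a 1:1 plasmid ratio does not guarantee balanced expression.

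The default tests would not reliably reveal it. A disulfide-linked Fd dimer would run near 50 kDa unreduced and 25 kDa reduced, where the two chains often overlap. Light scattering would not distinguish such similar masses in a mixture. A sharp melting transition shows that a stable folded species is present, but does not identify its chains or establish that it accounts for all the protein.

Any such dimer would contribute to A280 while lacking the proper binding site. If it made up 30% of one Fab preparation, the apparent IC50 would be about 1.4 times too high. Because the tendency depends on sequence, it could recur in all three preparations and pass for a real potency difference, and the irrelevant Fab would not expose it.

The missing evidence is chain composition. Keep the existing checks and add non-reduced intact mass spectrometry for each batch, accepting those that show the expected Fd–light chain mass with negligible homodimer signal.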